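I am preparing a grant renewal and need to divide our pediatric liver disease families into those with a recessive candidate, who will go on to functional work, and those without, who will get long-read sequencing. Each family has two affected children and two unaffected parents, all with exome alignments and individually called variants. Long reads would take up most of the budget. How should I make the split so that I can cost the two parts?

Base the split on what each pair of siblings shares. If you require a paternal call and a maternal call from the outset, one overlooked carrier can send a family for expensive sequencing when its answer is already in the exomes.

For each family, tabulate all genes containing at least two rare heterozygous coding or splice-region variants present in both children, whether or not they are liver genes. Next, add parental genotypes to establish phase and priority. Pairs with one allele from each parent lead, and pairs containing an allele called in neither remain eligible.

Review those alleles in the family's reads before allocating anyone. Even a confident homozygous reference call can be wrong, especially in repetitive sequence. Alternate reads in a parent that look like the children's favor inheritance, while similar reads in unrelated families favor an artifact. Treat poorly covered sites as unresolved, and use Sanger sequencing to confirm surviving pairs.

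Finalize the budget after separate searches for deletions and homozygous variants. There is no established recovery rate to budget from, so count how many of your own families change category when parental calls are required.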